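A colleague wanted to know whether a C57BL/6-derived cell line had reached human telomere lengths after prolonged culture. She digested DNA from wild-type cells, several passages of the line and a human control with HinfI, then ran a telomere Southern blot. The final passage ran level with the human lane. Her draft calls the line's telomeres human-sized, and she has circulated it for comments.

Most people would start by comparing smear positions, as she did. However, about 10 kb of each mouse fragment is subtelomeric, far more than in humans, so level smears conceal much shorter mouse repeats. A footnote would leave the claim wrong.

She should plot mean fragment length against total telomeric signal for equally loaded mouse lanes on one gel, confirm a straight line and extrapolate to zero signal. Subtracting that intercept from each mean estimates repeat length. The human control needs its own correction before she compares them again.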